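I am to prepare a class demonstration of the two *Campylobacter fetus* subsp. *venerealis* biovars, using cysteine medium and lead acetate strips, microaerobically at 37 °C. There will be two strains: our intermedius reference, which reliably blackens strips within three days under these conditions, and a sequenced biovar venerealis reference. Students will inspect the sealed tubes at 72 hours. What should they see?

One look at a set hour makes me pause, because a cutoff turns "not yet" into "never" for anything slower than it allows. Among field isolates, about a fifth of intermedius are still negative at 72 hours, so with unknowns I would read again at five days and send lingering negatives for transporter PCR.

That error requires a producer that takes longer than the time allowed. My only producer is already known to finish within it, in this very medium, and the other strain has a partly deleted cysteine transporter. I'll keep the 72-hour slot and expect a black strip for intermedius and a white one for venerealis.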